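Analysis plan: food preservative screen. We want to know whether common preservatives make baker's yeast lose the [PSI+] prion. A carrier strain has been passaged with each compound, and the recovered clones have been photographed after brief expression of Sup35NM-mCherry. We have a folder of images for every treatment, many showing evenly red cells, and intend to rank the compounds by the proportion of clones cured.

An even red glow can arise in cured cells, but also in cells that remain [PSI+], probably because cleavage of Sup35NM-mCherry releases soluble fragments that still fluoresce. Ranking these images could therefore make inactive compounds look effective.

We will list diffuse clones as undetermined and image them again with Sup35NM-GFP. The untreated carrier and a [psi-][pin-] strain will receive the same construct and induction. A clone will count as provisionally cured only if its fraction of cells with foci resembles the negative control while the untreated carrier shows clear foci.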